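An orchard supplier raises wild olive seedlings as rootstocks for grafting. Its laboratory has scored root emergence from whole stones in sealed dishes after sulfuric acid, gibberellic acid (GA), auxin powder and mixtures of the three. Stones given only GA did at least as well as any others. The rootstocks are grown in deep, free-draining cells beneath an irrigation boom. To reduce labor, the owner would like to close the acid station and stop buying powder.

Run the complete treatment against the cheaper ones under the boom before cutting either step.

**1. Why can the laboratory not settle this?**

Sealed dishes keep stones wet and in contact with the chemicals, whereas cells are flushed and then dry out. Rankings can flip between them, leaving GA alone no better than nothing and an unpromising mixture on top. That pattern has thin support, from one species, and olive may need fewer steps.

**2. What should be sown?**

Sow six sets of about 70 stones: a control, three single treatments, acid with GA, and acid with GA and auxin. Establish an acid time for olive. Work in the order acid, neutralization, washing, drying, GA, drying and powder, so that the hormones are neither degraded nor rinsed off.

**3. What would justify the savings?**

Follow the cells for two months or until emergence ends, whichever is later, then model live rootstocks per stone as binomial. Both cuts are justified only if GA alone holds up against the combinations there. Sets this small can miss modest losses.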